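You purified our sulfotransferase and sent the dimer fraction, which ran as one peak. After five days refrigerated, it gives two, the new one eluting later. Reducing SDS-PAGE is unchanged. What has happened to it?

Most likely some of the dimer has dissociated into monomer. The two can exchange slowly enough to separate on a column, yet drift back to a mixture over days in the fridge. Later elution usually means a smaller species, and an SDS gel would look the same because it separates the subunits anyway. Many sulfotransferases have a small dimer interface, so this is plausible without any damage to the chain.

To find the cause, check that the new peak elutes near the monomer size and contains your protein, then concentrate it to several mg/mL, keep it at 4 °C and reinject it after one and three days. An immediate rerun could miss slow reassociation.

1. If dimer returns, it is a reversible equilibrium, and you can recover more dimer by refractionating the monomer pool once the ratio levels off. Dilution favours monomer, so keep the protein concentrated, and compare runs at the same load in the original buffer.
2. If it stays monomeric, it may have oxidized or partly unfolded. Add 5 mM fresh DTT and rerun it, and compare the activity of both peaks. A small terminal clip can also disrupt the dimer without showing on a gel, which intact mass would reveal.
3. If the peak is near the total column volume and contains no protein, it is a small molecule, such as released PAP (strong at 260 nm) or oxidized DTT. Your dimer is then probably fine.

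For now, repurify the dimer if you need a single species and use it that day, especially for crystallization, where a drifted pool may fail. Flash freeze the rest at once in small aliquots with 10% glycerol and 1 mM TCEP, testing one on the column after thawing. If little dimer remains or returns, send us both traces so we can plan a fresh batch.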